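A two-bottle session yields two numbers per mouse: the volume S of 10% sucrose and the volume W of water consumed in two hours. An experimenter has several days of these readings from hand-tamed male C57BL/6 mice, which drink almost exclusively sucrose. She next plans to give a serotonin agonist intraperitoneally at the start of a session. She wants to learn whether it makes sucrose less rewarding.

The usual approach computes P = 100S/(S + W) and reads any decline as reduced reward, but P also declines whenever W grows. An unfamiliar injection, saline included, can add a water volume E while leaving S almost intact, despite prior handling.

The observed preference then becomes P′ = 100S/(S + W + E), so P′/P = (S + W)/(S + W + E). For illustration, let S = 1.9, W = 0.1 and E = 0.5 mL. Preference moves from 95% to 76% with no loss of sucrose drinking.

The design must therefore bring E close to zero. Because E tends to persist with alternate-day injections and shrink with daily ones, she should inject vehicle before sessions every day until dosing. Because E appears only in water, and only after injection, neither sucrose nor rest days can reveal its disappearance.

A sensible, though unproven, criterion is three straight injected sessions with W and P inside their earlier ranges. Those sessions supply the baseline. A simultaneous vehicle group checks that E stays small on test day, when S and W should be examined separately.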